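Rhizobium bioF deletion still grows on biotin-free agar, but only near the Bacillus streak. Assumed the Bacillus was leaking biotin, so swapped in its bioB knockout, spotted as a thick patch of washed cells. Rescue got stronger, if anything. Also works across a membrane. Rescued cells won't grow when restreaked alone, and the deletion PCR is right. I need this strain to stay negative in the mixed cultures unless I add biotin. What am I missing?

Your Bacillus is probably leaking a biotin precursor, most likely dethiobiotin. BioB performs the last step, so its knockout accumulates diffusible intermediates that bypass your Rhizobium's bioF block. That would explain the stronger rescue.

- To check, spot dethiobiotin and filtered knockout supernatant on Rhizobium bioF and bioB mutant lawns (E. coli bioB works too). Both should rescue only bioF. If the supernatant also rescues bioB, suspect biotin carryover.
- The best fix is deleting bioB in Rhizobium, so precursors cannot rescue it. Keep the Bacillus bioB knockout, since wild type may release real biotin.
- Alternatively, keep your Rhizobium and delete the Bacillus bio operon.

Either Bacillus mutant needs biotin to grow, so pregrow it with the minimum, wash well and check its viability in the mixtures.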